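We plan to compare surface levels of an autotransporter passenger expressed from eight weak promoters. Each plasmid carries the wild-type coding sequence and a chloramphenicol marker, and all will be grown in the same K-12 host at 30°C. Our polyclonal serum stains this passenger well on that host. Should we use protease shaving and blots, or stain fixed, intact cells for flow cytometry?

Staining compares amounts fairly only when the recognised sites are equally exposed across samples. Otherwise present material goes uncounted, much as lipid-anchored proteins can seem anchorless in a detergent test, probably because clumping buries the lipid. With autotransporters, a single substitution can apparently refold the passenger enough to abolish polyclonal staining despite normal export, so dark mutants require another assay.

That needs some difference in the protein or its surroundings. Your changes are confined to promoters, leaving identical passengers on the same host under the same conditions.

Use cytometry, which is quicker and more quantitative. Stain all eight together, subtract the empty-vector background, and rank them by median fluorescence.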